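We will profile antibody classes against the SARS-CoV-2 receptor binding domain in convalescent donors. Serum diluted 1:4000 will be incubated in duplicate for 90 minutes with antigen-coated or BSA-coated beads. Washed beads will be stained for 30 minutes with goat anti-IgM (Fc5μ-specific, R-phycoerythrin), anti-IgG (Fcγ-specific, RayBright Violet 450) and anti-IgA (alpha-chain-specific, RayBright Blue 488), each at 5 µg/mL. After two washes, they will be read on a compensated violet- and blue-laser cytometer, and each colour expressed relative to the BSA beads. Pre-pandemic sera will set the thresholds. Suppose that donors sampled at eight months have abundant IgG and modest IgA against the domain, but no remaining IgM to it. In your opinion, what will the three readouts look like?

I start by asking what convalescent antigen beads carry that the comparators don't. They are coated in IgG and some IgA, whereas BSA beads and beads in pre-pandemic serum are nearly bare. Any false IgM signal that depends on bound antibody therefore wouldn't cancel, so I need to judge its size directly.

Could the anti-IgM bind those other classes? A reagent recognizing light chains would, but this one targets Fc5μ, which IgG and IgA lack. All three detectors are goat antibodies, so they shouldn't bind each other either. I expect little cross-reaction.

Could light leak across? Violet 450 is well separated from phycoerythrin in both excitation and emission. Blue 488 does spill into that channel, but the IgA signal is modest and compensation removes the average contribution. It would take a substantial compensation error to create a convincing IgM signal.

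I also consider rheumatoid factor, an IgM that could bind the captured IgG. Most donors have little, and a 1:4000 dilution followed by washing works against its generally weak binding. A high-titre donor might be an exception, which IgG depletion would resolve, but I wouldn't expect it across the group.

So I expect the readouts to follow the biology. Violet IgG should be strongly above both the BSA beads and the threshold. Blue 488 IgA should be modestly raised, with weaker donors near the cutoff at this dilution. Phycoerythrin IgM should sit in the pre-pandemic range, with a ratio near one, and be scored negative.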